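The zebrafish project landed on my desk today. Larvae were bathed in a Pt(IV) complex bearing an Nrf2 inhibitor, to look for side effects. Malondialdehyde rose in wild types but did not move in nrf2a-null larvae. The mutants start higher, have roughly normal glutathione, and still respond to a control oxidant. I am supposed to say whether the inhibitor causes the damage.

I can't say yet. Deleting nrf2a might also slow the reduction that frees both payloads, and neither the high baseline nor the oxidant response excludes that. Normal glutathione doesn't either, since protein cysteines may do the reducing. I'll add free cisplatin, which skips that step. To decide, I'll measure total platinum for uptake, and intact complex and freed inhibitor by LC-MS for release, in both genotypes over time. Equal uptake with less release would mean impaired activation, while matching both would support target dependence. Published evidence is mixed, so I must check in our fish.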